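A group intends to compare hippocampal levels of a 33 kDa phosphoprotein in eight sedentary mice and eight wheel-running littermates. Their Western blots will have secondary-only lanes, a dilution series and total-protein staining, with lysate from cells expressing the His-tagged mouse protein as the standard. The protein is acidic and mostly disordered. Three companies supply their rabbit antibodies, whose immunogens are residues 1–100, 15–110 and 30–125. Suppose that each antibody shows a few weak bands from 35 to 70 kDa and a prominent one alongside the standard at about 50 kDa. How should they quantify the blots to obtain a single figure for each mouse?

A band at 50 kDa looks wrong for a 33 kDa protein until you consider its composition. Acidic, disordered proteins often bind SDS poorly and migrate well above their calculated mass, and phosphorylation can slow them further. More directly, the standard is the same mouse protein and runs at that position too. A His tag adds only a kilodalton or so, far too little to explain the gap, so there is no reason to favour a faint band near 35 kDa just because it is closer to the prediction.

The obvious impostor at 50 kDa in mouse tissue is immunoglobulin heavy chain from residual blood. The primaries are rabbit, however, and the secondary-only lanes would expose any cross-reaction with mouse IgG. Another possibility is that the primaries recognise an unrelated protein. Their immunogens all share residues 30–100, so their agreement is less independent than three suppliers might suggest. One cross-reaction could account for all three results, and none of the planned controls would distinguish it from the target. The assignment thus rests on a tagged protein marking the position of an untagged one, which nobody has checked.

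Whether that assumption holds here is an experimental question. There is some empirical evidence, admittedly thin, that a tag can slow an acidic, disordered protein well beyond what its mass suggests. A strong off-target can then sit beside the standard while the real protein is a weaker band below it. Neither the 50 kDa band nor any faint one can yet be accepted, and summing them would mix unidentified signals.

Before comparing the mice, they should blot verified knockout hippocampus beside equally loaded wild-type tissue with all three antibodies. If no knockout exists, they should instead use an antibody against the opposite end of the protein, with untagged expressed protein alongside. They should quantify only the band lost in the knockout, or the one recognised from both ends that runs with the untagged protein. Each mouse's figure is that band's background-subtracted signal, in the linear range, divided by lane total protein.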